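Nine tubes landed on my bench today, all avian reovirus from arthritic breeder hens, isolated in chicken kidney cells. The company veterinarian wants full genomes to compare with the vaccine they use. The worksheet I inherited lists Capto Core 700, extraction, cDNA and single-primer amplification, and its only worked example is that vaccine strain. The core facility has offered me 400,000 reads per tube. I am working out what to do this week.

I should insert chicken rRNA removal between extraction and cDNA synthesis. As written, the worksheet will probably leave these isolates at 1–5% viral reads, because neither resin nor amplification excludes enough host RNA. A culture-adapted vaccine can hide that weakness.

I will anneal DNA probes covering 18S, 28S and mitochondrial RNAs, digest with RNase H, follow with DNase I, and finish with beads. Viral reads should then usually exceed 50%. Results vary, so I will check one shallow run, but even 10% would make my allocation adequate with 250-base reads.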